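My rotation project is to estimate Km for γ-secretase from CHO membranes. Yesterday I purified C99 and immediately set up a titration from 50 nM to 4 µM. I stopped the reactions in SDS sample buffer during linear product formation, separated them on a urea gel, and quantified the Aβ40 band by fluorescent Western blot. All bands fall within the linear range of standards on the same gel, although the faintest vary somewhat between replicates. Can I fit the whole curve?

Your Aβ was measured as a resolved band on a denaturing gel. Low-substrate scatter is a warning when frozen C99 is assayed with proximity beads, where aggregates are thought to link donors to acceptors and exaggerate the signal. Your readout has no beads to link. Frozen substrate would still need checking on gels, but yours was never stored. Modest variation in faint bands is expected, so fit the whole curve.

Subtract local background from each band and convert intensity to Aβ40 using that gel's standards. Correct for the fraction of the reaction loaded, then calculate rates, allowing for any initial lag in your time course.

Fit the individual replicates to v = Vmax[S]/(Km + [S]) by nonlinear regression. Retain the faint bands unless there is a visible defect such as a transfer bubble. Inspect the residuals, use weighting if variance changes with signal, and make sure the highest concentrations approach saturation. Report the result as an apparent Km for Aβ40, with its confidence interval.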